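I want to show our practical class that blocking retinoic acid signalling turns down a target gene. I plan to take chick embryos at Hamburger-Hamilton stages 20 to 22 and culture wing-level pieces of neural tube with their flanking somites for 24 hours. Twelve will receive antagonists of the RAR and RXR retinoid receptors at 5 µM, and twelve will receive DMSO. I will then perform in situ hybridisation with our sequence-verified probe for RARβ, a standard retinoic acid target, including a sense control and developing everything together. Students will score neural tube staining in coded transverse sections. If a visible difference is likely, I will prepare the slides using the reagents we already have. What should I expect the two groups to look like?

A visible difference first requires the controls to keep expressing RARβ for a day in culture. The somites help here, because besides supporting the neural tube, the tissue flanking it makes retinoic acid through RALDH2, as do wing-level motor neurons around these stages. We are carrying the source into the dish, so the control signal should persist.

Could that same supply outcompete the antagonists? Tissue retinoic acid is generally in the nanomolar to tens of nanomolar range, so 5 µM gives us roughly a hundredfold excess or more. Some drug will be lost to proteins and lipids, but small lipophilic molecules should cross a few hundred micrometres within hours. RARβ is driven directly through a retinoic acid response element, so transcription should fall promptly, leaving most of the day for existing message to decay.

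The RXR antagonist can also affect other nuclear receptors that partner with RXR, and retinoid blockade can alter motor neuron differentiation. Might we then lose staining merely by losing cells? RARβ is expressed in neural progenitors well beyond the motor columns, so a change in one neuronal population would hardly explain general fading. At this promoter, both antagonists should push in the intended direction, and any DMSO effect is shared by the controls.

The colour reaction can blur differences as it accumulates background, but developing everything together with a sense control lets us recognise that. Coded sections guard against students seeing what they expect, and twelve explants per group should reveal a large change despite variation in stage.

We can be reasonably confident that the DMSO group will show clear neural tube staining, particularly in the progenitor zone around the lumen, while the treated group will be distinctly paler, perhaps with some residual signal. The sense control should be almost blank. A few sections may overlap, but students should be able to tell the groups apart, so go ahead and prepare the slides with the reagents already on hand.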